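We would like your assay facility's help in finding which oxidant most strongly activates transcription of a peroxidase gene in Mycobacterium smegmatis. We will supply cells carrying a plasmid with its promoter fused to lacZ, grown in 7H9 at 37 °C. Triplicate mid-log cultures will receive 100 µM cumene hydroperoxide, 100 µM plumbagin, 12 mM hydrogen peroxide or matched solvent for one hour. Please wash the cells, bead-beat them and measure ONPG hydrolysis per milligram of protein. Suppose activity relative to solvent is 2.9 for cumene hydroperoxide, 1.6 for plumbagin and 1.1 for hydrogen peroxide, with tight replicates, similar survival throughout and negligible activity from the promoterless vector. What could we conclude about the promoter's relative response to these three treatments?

The ratios of 2.9, 1.6 and 1.1 describe active beta-galactosidase per milligram of protein after an hour. To read them as transcription, I need each treatment to leave the making and survival of that enzyme about equally intact.

Tight replicates make noise an unlikely explanation, and the promoterless vector argues against background hydrolysis. Matched solvents cover vehicle effects. Plumbagin is coloured, but washing should remove most of it, along with residual oxidant that might disturb the assay. Bead-beating can heat samples, though it should do so similarly throughout, and protein normalisation largely handles uneven lysis. If the 7H9 supplement contains catalase, it would shorten the hydrogen peroxide exposure, so the conclusion would apply to this medium and these doses.

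The oxidants themselves worry me more, because they act on the machinery reporting the signal as well as on the promoter's regulator. Hydrogen peroxide is present at 120 times the concentration of the others. At 12 mM it could stall translation and oxidatively damage proteins, including the reporter. The promoter could then fire strongly while little additional active enzyme accumulates, leaving a ratio near one from enzyme made beforehand. Washing cannot reverse that.

Similar survival doesn't exclude this, since cells can stop making protein for much of an hour and still form colonies later. Nor does dividing by total protein help, as most of it predates treatment. The promoterless control has essentially no enzyme to lose. I haven't shown that suppression occurs, but it could be large enough to reverse the ranking.

I would conclude that cumene hydroperoxide gives the most reporter activity, while the transcriptional ranking remains unresolved and hydrogen peroxide cannot be called a weak inducer. My one check would be quantitative RT-PCR of the native peroxidase transcript under the same treatments, early and at one hour, normalised to a stable reference RNA. I am confident that the enzyme data alone cannot identify the strongest activator.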